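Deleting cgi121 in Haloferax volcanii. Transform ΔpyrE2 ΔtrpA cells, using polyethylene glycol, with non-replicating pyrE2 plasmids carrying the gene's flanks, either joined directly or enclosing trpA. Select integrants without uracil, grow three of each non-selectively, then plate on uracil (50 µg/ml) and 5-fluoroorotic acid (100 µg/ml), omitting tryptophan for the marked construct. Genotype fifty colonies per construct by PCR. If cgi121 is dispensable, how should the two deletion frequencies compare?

I'll follow an integrant. It carries the original gene, the deletion allele and pyrE2 between repeated flanks. Once uracil is supplied, it can lose the plasmid without penalty. Recombination through one flank restores the wild type, and through the other leaves the deletion. With similar flanks and no fitness cost, those outcomes are about equally likely. On the final plates, an unmarked cell survives either way, whereas a marked cell that reverts loses trpA and starves.

My main concern is that this cell has roughly twenty chromosome copies. Resisting 5-fluoroorotic acid requires losing essentially all functional pyrE2, but making tryptophan needs only some copies of trpA. Could it keep cgi121 alongside the marked deletion? It could, but gene conversion and segregation tend to make the copies uniform during outgrowth and colony formation. If cgi121 is dispensable, nothing favours keeping both alleles, so mixed colonies should be a minority.

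I also wonder about competition during non-selective growth. A viable but slow deletant falls behind its reverted siblings. A 20% growth deficit over ten generations would cut its relative abundance about fourfold. That would lower the unmarked frequency, but revertants still could not grow on the plates lacking tryptophan.

I therefore expect the marked construct to give close to fifty deletions out of fifty, and the unmarked one roughly twenty-five, or fewer if the deletion slows growth. I would score a deletion only when the wild-type allele is absent, using primers inside cgi121 as well as across the locus.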